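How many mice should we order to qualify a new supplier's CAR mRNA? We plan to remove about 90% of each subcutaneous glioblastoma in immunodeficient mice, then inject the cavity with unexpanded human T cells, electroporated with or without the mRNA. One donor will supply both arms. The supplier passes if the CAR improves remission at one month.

Donor variation is the usual concern, but sharing one donor removes it from this comparison.

Your calculation does, though, rest on a baseline that is itself a substantial treatment. If that baseline moves the outcome, a real difference shrinks. In toxicity assays, a supposedly harmless fluorescent tag can kill vulnerable cells, so a harmful protein measured against it looks mild.

Your counterpart is the mock product. In this setting, unexpanded T cells without a CAR can clear roughly 80–100% of tumors, possibly through alloreactivity or sheer local numbers. Even 95% remission against 85% needs about 140 mice per arm, so you could easily reject good mRNA.

Base the order on tumor burden during days 2–8 instead. Image after surgery and every two days, and consider five days of expansion to reduce background cures. That window is known for two doses of expanded cells, so pilot your regimen. Then order 16(σ/Δ)² + 1 mice per arm, where σ is the standard deviation of the change in log bioluminescence and Δ is the difference sought.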